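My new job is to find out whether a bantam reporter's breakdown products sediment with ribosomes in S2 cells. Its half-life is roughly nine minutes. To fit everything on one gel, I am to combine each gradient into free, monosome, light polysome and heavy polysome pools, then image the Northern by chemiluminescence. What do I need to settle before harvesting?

The drug schedule matters most. My instinct is to freeze ribosomes with emetine and lyse, but that leaves an unstable microRNA reporter's fragments faint in S2 cells. Pooling will concentrate the intact message along with them. Briefly stopping transcription beforehand makes fragments stand out, probably because fresh full-length RNA stops arriving.

So I need nine minutes in actinomycin D at 5 µg/mL, then another ten with emetine at 100 µg/mL. I should expect a weaker intact band. I also need separate 5′ and 3′ coding-region probes, since pieces missing their front ends will show only with the latter, and a reporter with disabled bantam sites.

Is this certain to work? No. The approach works for one S2 reporter, but the timing isn't a demonstrated optimum and my construct could differ. Nor will a strong signal tell me how much arose during the emetine incubation. If I see nothing, I can change the interval or try a ligation assay.

I'll run both constructs with the nine-minute shutoff and state both drug treatments in the legend.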